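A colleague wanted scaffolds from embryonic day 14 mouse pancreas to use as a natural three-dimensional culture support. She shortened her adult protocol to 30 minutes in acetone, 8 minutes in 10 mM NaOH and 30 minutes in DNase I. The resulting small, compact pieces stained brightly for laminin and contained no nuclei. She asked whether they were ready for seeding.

Bright laminin shows that the protein remains, but says little about its arrangement. The compact appearance suggests collapse. Embryonic matrix is probably too weak to stand unsupported, so shortening the extraction does not save its architecture.

She should begin again with fresh organs and add one step ahead of the acetone. Dissolve EDC hydrochloride at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, just before use. Rock the intact tissue in it for 5 minutes at room temperature, then rinse thoroughly in ultrapure water. This ties matrix proteins together in their original positions while leaving the cells extractable. Formaldehyde would fix the cell contents as well.

The benefit has been judged only by qualitative imaging, so she should view both preparations beside native pancreas. She needs open epithelial spaces outlined by continuous laminin and collagen IV, without nuclei, cytoplasm or E-cadherin.

Scaffolds that pass can be seeded. Embryonic stem cells stay viable on them, although most remain outside when added from above. Whether they support progenitor differentiation is untested.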